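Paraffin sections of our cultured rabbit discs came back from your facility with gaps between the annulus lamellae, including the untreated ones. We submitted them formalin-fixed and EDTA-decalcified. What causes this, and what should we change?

The likeliest cause is processing artefact, since the untreated discs have it too. Lamellae shrink in different directions during dehydration and hot wax infiltration, then pull apart, especially on the water bath. For the next batch, ask us for a gentle, extended schedule with graded ethanols from 50 or 70%, no more xylene than needed, and three changes of wax under vacuum at no more than 60°C.

Sectioning can add to this and is the quickest thing to test. Ask for recuts from the existing blocks at 5 to 7 µm, using a fresh blade and a block face soaked on ice. These should be floated briefly at 38 to 40°C, collected on adhesive slides and dried flat overnight at 37°C. Gaps that move or disappear between sections arose during cutting or flotation, while gaps visible in the block face were there beforehand.

Incomplete fixation or decalcification comes next, particularly if you see tearing or chatter near the endplates. Trim the bone to 1 to 2 mm, fix for about 48 hours in 20 volumes of buffered formalin, and use 10% EDTA at pH 7.4, changed every two or three days. Expect a few weeks and confirm the endpoint by X-ray. Keep both endplates attached through fixation, as they restrain the tissue.

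Even untreated discs may also have swollen in culture, including the outer annulus, especially if unloaded. This doesn't happen in every setup, so check by including a freshly harvested disc from the same rabbit in the next submission. If only the cultured ones separate, try a light static load or medium at about 400 mOsm/kg.

If gaps persist, tape-supported cryosections avoid wax shrinkage. Meanwhile, don't score clean, empty gaps as degeneration without accompanying cell or matrix changes.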